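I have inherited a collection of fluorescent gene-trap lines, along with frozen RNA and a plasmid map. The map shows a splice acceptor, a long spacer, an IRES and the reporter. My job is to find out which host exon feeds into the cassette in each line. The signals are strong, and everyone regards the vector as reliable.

What does the glow actually guarantee? It tells me that the reporter's coding sequence is in the message. The spacer and IRES could have been spliced away through a cryptic acceptor just ahead of the reporter, and primers aimed at them would miss those transcripts. I will therefore place my 5' RACE primers, or my read-search query, early in the coding sequence. Then I will read upstream until cassette gives way to host, and map only the host part. I cannot tell beforehand whether this vector misbehaves, so the sequenced junction must decide.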